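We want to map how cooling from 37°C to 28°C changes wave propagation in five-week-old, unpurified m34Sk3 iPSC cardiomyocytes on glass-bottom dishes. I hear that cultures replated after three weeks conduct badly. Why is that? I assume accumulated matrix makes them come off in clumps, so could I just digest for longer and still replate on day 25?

Cultures moved that late do form clusters and conduct slowly and unevenly, which you could misread as an effect of cold. The reason is less certain than you assume. Matrix and clumping could be responsible, but the cardiomyocytes might instead lose their ability to build connected pathways at about day 20. I would therefore not rely on longer digestion.

Replating by day 18 gives uniform conduction. Seed every dish on day 15, keep undissociated wells for comparison, and let the sheets age on the glass until you cool them on day 35.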